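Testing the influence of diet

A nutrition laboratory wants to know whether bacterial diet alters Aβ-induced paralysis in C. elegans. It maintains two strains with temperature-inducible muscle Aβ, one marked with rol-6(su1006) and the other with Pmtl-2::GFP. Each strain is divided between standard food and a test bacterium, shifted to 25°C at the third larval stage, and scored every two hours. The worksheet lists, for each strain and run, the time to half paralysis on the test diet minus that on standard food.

Each subtraction stays within one strain, so the markers are already matched. Rollers paralyze later than GFP animals carrying the same construct, which would mimic a dietary benefit if only Rollers received the test food and GFP worms served as controls. Here each strain supplies its own control, and the worksheet can be used as it stands.

Average the differences over at least three runs, separately for each strain, and report their spread. Consistently positive values mean that the diet delays paralysis. Agreement in direction between the strains strengthens that conclusion, even if their absolute times differ.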